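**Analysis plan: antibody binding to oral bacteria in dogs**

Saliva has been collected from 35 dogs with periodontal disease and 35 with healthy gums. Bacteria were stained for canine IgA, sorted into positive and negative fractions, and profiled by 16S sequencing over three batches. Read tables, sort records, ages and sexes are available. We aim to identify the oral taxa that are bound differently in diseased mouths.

A binding score built from two libraries can retain an effect of their original difference in depth, even once both are cut to equal size. This could create or conceal an association with gum disease. Loss of rare variants from shallow libraries is a plausible but unconfirmed cause, and we will have to measure how much it matters in saliva.

**Before rarefaction.** Each dog will be assigned rel_depth = log2(positive reads / negative reads), using raw totals. We will chart this by gum status and batch. Should healthy and diseased dogs occupy largely separate ranges, modeling cannot help, and we will either resequence to matching depths or describe the comparison as confounded.

**Scoring.** Libraries will then be rarefied. With pos and neg as relative abundances plus a pseudocount, the index is −(log pos − log neg)/(log pos + log neg). We will retain taxa present in more than a quarter of the samples in every batch.

**Testing.** Euclidean distances between dogs' index profiles will enter a PERMANOVA, first for rel_depth and batch, then for gum status given both, using within-batch permutations. The primary model for each taxon, under false discovery rate control, will be:

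index ~ gum status + rel_depth + batch + age + sex

**Verification.** Because the index is not normally distributed, candidates must withstand bootstrapping. They must also keep their direction across batches and persist among similarly imbalanced dogs, with zeros omitted, and as log2(pos/neg) with a half-read pseudocount. Each will be graphed against rel_depth within groups. Water or soil organisms that appear IgA-negative and fluctuate by batch will be examined as potential contaminants.

**Reporting.** Adjusted and unadjusted effects will appear side by side. Since disease may truly change coating, and with it the read balance, we will also show how rel_depth relates to sorted cell numbers and the percentage of IgA+ cells.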